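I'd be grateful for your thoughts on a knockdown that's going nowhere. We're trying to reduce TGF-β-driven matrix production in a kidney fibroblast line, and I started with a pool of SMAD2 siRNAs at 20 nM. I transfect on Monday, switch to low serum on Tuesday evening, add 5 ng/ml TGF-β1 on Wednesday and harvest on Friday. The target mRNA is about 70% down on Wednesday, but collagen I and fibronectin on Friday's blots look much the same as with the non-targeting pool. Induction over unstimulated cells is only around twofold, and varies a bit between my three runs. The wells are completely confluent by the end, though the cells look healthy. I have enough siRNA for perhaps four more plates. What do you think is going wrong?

My best bet is that you're knocking down the wrong SMAD. TGF-β drives collagen I and fibronectin mainly through SMAD3, and losing SMAD2 can even enhance that response in kidney cells. I'd order a SMAD3 pool before using more of your siRNA.

The weak induction comes next, because a partial effect is hard to see within a variable twofold window. Confluence can blunt the response, so seed for about 60 to 70% at stimulation. Add 50 µg/ml ascorbate fresh daily to support collagen folding and secretion, and collect the medium as well as an SDS lysate that includes the matrix. Optimise this on untransfected cells.

Protein depletion may also be inadequate, since Wednesday's mRNA doesn't tell you how much SMAD2 remains. Blot for total SMAD2/3 on Wednesday and Friday, and wait another day before stimulating if it falls slowly.

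One plate should then separate these possibilities. Compare non-targeting, SMAD2, SMAD3 and combined pools at equal total siRNA, each with and without TGF-β1, plus a 10 µM SB431542 control. Measure SERPINE1 and COL1A1 mRNA at 24 hours and protein at 48.

If SB431542 lowers unstimulated matrix too, autocrine TGF-β is probably narrowing your window. If it blocks induction but a good double knockdown doesn't, look at non-SMAD routes such as p38 or mTOR.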